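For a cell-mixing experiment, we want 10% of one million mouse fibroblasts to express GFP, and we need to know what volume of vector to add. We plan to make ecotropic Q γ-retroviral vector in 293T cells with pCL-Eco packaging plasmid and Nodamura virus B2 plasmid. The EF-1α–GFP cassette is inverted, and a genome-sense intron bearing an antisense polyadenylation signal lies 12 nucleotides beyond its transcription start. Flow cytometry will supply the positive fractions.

Start with how green cells arise. A volume V, in mL, at titer T delivers T × V transducing units to N cells. Below 25% positive, few cells receive two, so the positive fraction f is approximately T × V ÷ N. Hence V = f × N ÷ T, or 100,000 ÷ T here.

T is set in the producers. The intron, intended to truncate the opposing transcript, raises it. B2, which suppresses RNA interference, raises it less when used separately. It seems to follow that both together would shrink V further. In fact, for this intron-bearing EF-1α cassette in ecotropic Q from 293T cells, B2 lowers T, by a mechanism still in question. A volume chosen on the expectation of a boost would label too few cells.

Without B2, T is roughly a million per mL, making V about 0.1 mL.

So omit B2, and use calcium phosphate with 2 μg each of transfer plasmid and pCL-Eco per 9.5 cm² well. Measure T = f × N ÷ V on spare fibroblasts at under 25% positive, then add 100,000 ÷ T mL to the culture.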